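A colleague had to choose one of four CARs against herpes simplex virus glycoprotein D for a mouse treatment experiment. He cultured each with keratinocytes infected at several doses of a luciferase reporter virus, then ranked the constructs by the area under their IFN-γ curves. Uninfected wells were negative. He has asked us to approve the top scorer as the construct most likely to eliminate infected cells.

Ranking by coculture cytokine is customary, but here it may reward the CAR that responds best to free virus. Glycoprotein D is on virions, which become more plentiful with dose and are absent from uninfected controls.

Before choosing, he should test each construct without keratinocytes, exposing 50,000 T cells to zero virus and 0.5–8 infectious units of purified virus per cell for 24 hours. Irrelevant CAR, non-transduced and anti-CD3/CD28 controls belong alongside. Virion responses cannot be assumed for these binders. If they approach coculture responses at qPCR-matched genome counts, particles could explain the ranking. Subtraction will not repair it, as the stimuli may interact.

He should then select on lysis, on a day when unpermeabilised targets stain well. For each construct, he divides six-hour supernatant luciferase by that from infected wells lacking T cells, and compares the ratio with the non-transduced value. Lower viral load is no substitute, because cytokines can reduce it without killing. Approval should wait for surface staining and specific lysis.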